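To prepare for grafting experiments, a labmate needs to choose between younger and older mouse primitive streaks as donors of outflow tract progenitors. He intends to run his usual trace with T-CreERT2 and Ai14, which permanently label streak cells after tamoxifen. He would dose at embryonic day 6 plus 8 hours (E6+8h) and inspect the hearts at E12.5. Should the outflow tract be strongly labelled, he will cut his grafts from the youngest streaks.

His rule would select donors that are too young. In embryos of this genotype, that dose labels the majority of outflow and atrial muscle even though their progenitors leave late. Ventricular progenitors go first, yet only around a third of their muscle is labelled.

He should spread separate pregnancies across doses at E6+8h, E6+21h, E7, E7+7h and E7+11h, staging parallel litters by morphology. Tissues that stop acquiring label sooner left sooner. He should take his grafts from the older stages, at which dosing still labels outflow muscle but largely spares the ventricles.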